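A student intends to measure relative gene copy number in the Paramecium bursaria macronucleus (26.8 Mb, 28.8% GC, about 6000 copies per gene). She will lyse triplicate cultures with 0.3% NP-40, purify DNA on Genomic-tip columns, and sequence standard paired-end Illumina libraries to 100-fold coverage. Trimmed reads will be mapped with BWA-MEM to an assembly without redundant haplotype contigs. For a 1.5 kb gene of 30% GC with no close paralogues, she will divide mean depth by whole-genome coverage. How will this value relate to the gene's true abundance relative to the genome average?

The main thing that could separate read depth from abundance is unequal recovery of sequences. PCR during Illumina library preparation can under-represent very AT-rich or GC-rich fragments, sometimes severalfold. However, your ratio is only distorted to the extent that this gene behaves differently from the genome average. At 30% GC against 28.8%, it should amplify much like typical DNA. Some loss of very AT-rich intergenic sequence could lower the denominator, but I would expect roughly a few percent to ten percent, far short of mimicking a doubling. Mapping should also be even, since there are no close paralogues or redundant haplotigs to split the reads.

The other consideration is DNA from outside the macronucleus. Micronuclear copies will map to the gene, but they are few compared with about 6000 macronuclear copies. Algal, bacterial and mitochondrial DNA will use up some reads, but will not affect the ratio when genome coverage is calculated from reads mapped to the macronuclear assembly.

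The value should therefore be a good, approximately proportional estimate of the gene's abundance relative to the genome average. At 100-fold coverage, a 1.5 kb gene collects roughly 500 pairs of 150-base reads, giving counting noise of about 5% per library. A value near 1 means average abundance, or about 6000 copies, while 0.5 or 2 means about half or twice that, averaged over the cells in the culture. The plan is sound as it stands.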